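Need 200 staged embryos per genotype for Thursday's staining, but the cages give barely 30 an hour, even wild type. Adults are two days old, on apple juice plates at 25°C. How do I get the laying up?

Your flies are most likely just too young and not yet well fed. Females reach peak laying at about four to seven days and need plenty of yeast to get there. Put a generous dab of fresh live yeast paste, mixed to the consistency of peanut butter, on every plate and change plates morning and evening. Expect a clear improvement after two days, which also lets them settle into the cage.

Next, check numbers. I'd use 100 to 200 females and half as many males on a 60 mm plate. If you're short, top up today with flies up to a week old, so they have time to recover from the CO2. Plump abdomens suggest the females are making eggs, while thin ones need more feeding.

If they are plump and still not laying, look at conditions. Use plates that are moist, free of condensation and warmed to 25°C, and score the agar lightly. Keep the cages somewhere quiet at around 60% humidity on a regular light cycle, and collect in the late afternoon and around lights off, when laying peaks.

On collection day, put in a fresh yeasted plate for an hour and discard it, because females retain older embryos that would spoil your staging. Then collect for one or two hours and age the plates at 25°C. Aim for 300 to 400 per genotype to cover unfertilised eggs and fixation losses. A timed count the day before will tell you how many rounds you need.

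Even if the rate doesn't budge, you can make Thursday by pooling. At 30 an hour, six collections of two hours give about 360, which you can spread over two days or duplicate cages. Fix each batch at the right age and store it in methanol at minus 20°C. That suits most antibodies, but for phalloidin or methanol sensitive epitopes, run extra cages and fix fresh.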